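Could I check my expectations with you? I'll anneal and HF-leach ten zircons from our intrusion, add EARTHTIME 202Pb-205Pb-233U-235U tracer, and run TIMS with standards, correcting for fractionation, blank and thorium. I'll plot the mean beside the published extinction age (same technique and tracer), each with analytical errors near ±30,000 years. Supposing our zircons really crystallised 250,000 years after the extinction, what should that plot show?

Let's start with what the clock records. Zircon takes in uranium and almost no lead as it grows, and annealing and leaching remove the damaged zones that tend to lose lead, so your grains should give crystallisation ages. The double spike handles fractionation of both elements, and you're correcting for blank and thorium.

Could a systematic error shift your date against the published one? Tracer calibration and decay constant uncertainties can be larger than your analytical errors, but both dates share them. Provided you compare 206Pb/238U ages, they move together and drop out of the difference, so the analytical errors are the right ones to use. Two errors of 30,000 years combine in quadrature to about 42,000 years, and your gap is roughly six times that.

So the plot should show your mean about 250,000 years younger than the extinction, with roughly 190,000 years of clear space between the error bars. You could report that these zircons crystallised 250,000 ± 42,000 years after the event.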